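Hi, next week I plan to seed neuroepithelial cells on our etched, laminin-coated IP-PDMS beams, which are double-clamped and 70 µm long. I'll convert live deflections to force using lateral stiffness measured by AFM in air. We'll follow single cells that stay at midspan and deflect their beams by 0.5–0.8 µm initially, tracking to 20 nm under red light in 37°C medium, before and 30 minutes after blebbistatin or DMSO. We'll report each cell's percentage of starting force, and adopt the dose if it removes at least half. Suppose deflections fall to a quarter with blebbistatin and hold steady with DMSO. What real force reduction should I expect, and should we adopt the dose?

Your stiffness measured in air may well differ from that of a coated beam in warm medium, so the absolute forces could be off. However, you are dividing two readings from the same cell on the same beam, and any constant stiffness factor cancels. Because the cells stay at midspan, the loading geometry cancels too. Progressive swelling or softening would not cancel, but steady DMSO deflections argue against either mattering over 30 minutes.

The ratio does assume that force is proportional to deflection. A double-clamped beam stretches and stiffens once its deflection approaches its thickness in the bending direction. You haven't given that dimension, but at a few micrometres the correction is small. If the beam is narrower, the starting force is disproportionately large, so the true reduction exceeds your estimate. Slow viscoelastic recovery works in the same direction, because a beam that is still relaxing makes the remaining force look too high.

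Your final deflections would be 125–200 nm, so a 20 nm tracking error amounts to roughly three or four percentage points of starting force. To miss your criterion, the true deflections would have to exceed 250–400 nm, which is at least six times the tracking error away from what you measured.

As for the drug, blue light can inactivate blebbistatin and make it phototoxic, but your red illumination avoids that. The polymer might absorb some of it, lowering the free concentration, yet the response you observe already includes that loss and you are choosing a dose for these same devices. The DMSO arm accounts for the solvent and the disturbance of adding it.

With that result, you should expect a real force reduction of about 75%, possibly a little more. There is very little risk that it is actually below half, so go ahead as planned and adopt the dose.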